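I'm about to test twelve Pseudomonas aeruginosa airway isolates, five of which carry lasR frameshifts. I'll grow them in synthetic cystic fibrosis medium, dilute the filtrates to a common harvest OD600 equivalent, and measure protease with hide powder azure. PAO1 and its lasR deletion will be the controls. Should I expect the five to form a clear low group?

Most people would worry about unequal growth, but your dilution already allows for harvest density. My concern is that you're looking for one missing activity in a signal that several can generate. Anything that takes up the slack makes a defect look smaller. Cell biologists see this with lamins, the proteins lining the nucleus: a mutant that barely assembles can look properly placed because its lipid anchor holds it at the membrane.

In your filtrates, proteases that don't answer to LasR might keep the blue dye coming, although that hasn't been tested. So don't count on a clean low group. Some of the five may read as normal, and you'd label them intact.

Hide powder can miss lasR-related protease loss in clinical strains, and success with PAO1 doesn't validate it for yours. Classify on skim milk agar and Elastin-Congo Red together, where a drop of around two-thirds or more is typical. Include a clinical parent and mutant pair if you can, and run wild-type dilutions, since zone size isn't proportional to enzyme concentration. When both activities are low, record the isolate as reduced even if its hide reading is normal.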